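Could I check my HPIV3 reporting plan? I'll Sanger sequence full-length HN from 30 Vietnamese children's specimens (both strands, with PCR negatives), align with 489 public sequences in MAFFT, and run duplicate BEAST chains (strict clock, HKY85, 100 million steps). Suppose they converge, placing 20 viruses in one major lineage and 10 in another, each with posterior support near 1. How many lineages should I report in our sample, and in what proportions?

Assigning lineages from a single gene is an approach built for sequences inherited as one unit. It assumes that the gene shares its history with the rest of the genome and varies enough to separate the groups. HN could therefore mislead you if these viruses often exchanged genes. However, HPIV3 has a nonsegmented, negative-sense genome, so it cannot reassort, and recombination is rare in such viruses. Changing your counts would take recombinants between major lineages among these particular 30 specimens, which is unlikely. Full-length HN, at roughly 1,700 bases, is also variable enough to be a standard typing region. Whole genomes would sharpen relationships within lineages but should leave the major assignments intact.

Your BEAST model also assumes similar rates across branches and a fairly simple substitution process. Departures could shift node dates, but these are closely related viruses from one host species, with little saturation. The distortion needed to move specimens across a deep, strongly supported split is much greater than you should expect here.

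Report two lineages, with 20 of 30 viruses (67%) in one and 10 of 30 (33%) in the other. Describe them as HN-based assignments among your sequenced specimens, name them from the reference sequences they group with, and give the posterior support for each.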